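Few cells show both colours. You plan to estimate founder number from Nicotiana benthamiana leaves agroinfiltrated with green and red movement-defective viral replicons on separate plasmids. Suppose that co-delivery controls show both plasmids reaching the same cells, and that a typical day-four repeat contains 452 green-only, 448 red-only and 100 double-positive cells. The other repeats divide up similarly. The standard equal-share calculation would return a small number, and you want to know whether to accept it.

A low double-positive fraction can mislead when one reporter supplies most of the founders. Many cells then miss the scarcer colour, and the equal-share formula returns too small a mean. This is known with a linked pair of plant viral replicons, but the counts are what decide whether it applies to any design.

In this case, green-only and red-only cells are almost equally common in every repeat. Unequal shares therefore do not explain the scarcity of double-positive cells, and the standard calculation is adequate. Proceed as follows.

1. Confirm that the thresholds were set on single-colour controls, and that each group includes at least ten 2.4 mm² fields and three repeats.

2. Keep the co-delivery results with the analysis. They address the separate worry that the two plasmids might be reaching different cells.

3. Divide the double-positive count by the number of cells showing any fluorescence. Here, f = 100/(452 + 448 + 100) = 0.10. Leave dark cells out of the denominator.

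4. Calculate λ = 4 artanh(f). If your calculator lacks that function, use 2 ln[(1 + f)/(1 − f)]. Here λ is about 0.40. A value below one is possible because the Poisson mean includes exposed cells that receive no founder.

5. Repeat the calculation for each experiment, and obtain an interval by resampling whole leaves or plants. State that the model assumes independent Poisson founders and no spread between cells.

6. If you intend to claim that the bottleneck is independent of dose, compare linked and separate constructs, each at OD 0.05 and 0.5. A stable λ argues against the inoculum being limiting.

The colour balance needs no correction. Accept the equal-share estimate, and report a mean of about 0.4 founders per cell under these infiltration conditions.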